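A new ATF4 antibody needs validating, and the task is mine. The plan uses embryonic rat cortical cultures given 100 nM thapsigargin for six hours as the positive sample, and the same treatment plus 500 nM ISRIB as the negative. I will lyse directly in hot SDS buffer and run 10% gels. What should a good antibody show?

ATF4 is famously short-lived, but hot SDS should prevent losses during harvest.

Less secure is a negative control that is negative only by prediction. Inhibitors don't necessarily shut off the same outputs in every cell type, and if the target remains, an accurate detector looks nonspecific. Here I would see a band in the ISRIB lane and might reject the antibody for reporting the truth.

A good antibody may well give two similar bands. In these neurons ISRIB can spare nearly all the ATF4 while partly relieving the block on translation. Why is an open question, and other groups get varying results, so I'll check with our own cells.

I'll keep that lane as a test, and use vehicle and thapsigargin plus the PERK inhibitor GSK2606414, at 2 µM, as my low-ATF4 samples. I'll also run stressed HEK293 cells with and without ISRIB. The true band should fade with PERK inhibition in neurons and with ISRIB in HEK293.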